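Under urethane anaesthesia, a degenerating mouse retina oscillates about seven or eight times a second, giving a beautifully sharp spectral peak. I read that the rhythm is faster and broader under ketamine with xylazine, whose frequencies match isolated retina. Nobody knows why, but a filter designed under urethane is tuned too low. What makes a recording convenient can also alter the thing recorded.

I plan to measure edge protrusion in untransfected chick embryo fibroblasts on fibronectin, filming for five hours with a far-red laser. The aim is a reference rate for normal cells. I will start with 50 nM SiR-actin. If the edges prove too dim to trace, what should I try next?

My instinct is to add more dye, or verapamil to stop cells pumping it out. But I would be increasing something that touches the machinery I am measuring, in every dish, and any disturbance would become my definition of normal. The dye is my urethane and protrusion my rhythm. Brighter edges might advance more slowly, or throw out blebs that I would score as protrusions. I cannot tell which in these fibroblasts.

I do know that HeLa cells can develop blebs and aggregates after six hours in just 100 nM SiR-actin, probably through filament stabilisation, and can bleb within an hour when verapamil is added. The weaker-binding SiR-XActin labels them evenly without this trouble. So I will try that at 0.5 and 1 µM, two hours ahead, with no verapamil or wash. In a seven-hour pilot, I will compare edge movement and blebbing with solvent-only cells in transmitted light, and take the lowest dose that outlines most cells, provided their behaviour matches.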